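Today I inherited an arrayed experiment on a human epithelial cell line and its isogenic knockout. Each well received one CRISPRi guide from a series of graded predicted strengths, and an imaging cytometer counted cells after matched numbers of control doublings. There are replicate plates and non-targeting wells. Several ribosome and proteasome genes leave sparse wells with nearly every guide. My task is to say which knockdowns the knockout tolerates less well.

Those sparse wells at nearly every strength catch my eye. Both lines have little left to lose there, so only the faintest knockdowns could distinguish them, and area between curves would wash that out.

I'll fit log2 counts relative to controls against strength, letting each curve begin below zero. For every gene I'll compute knockout minus parent twice, averaged over the curve and at zero strength, with intervals from resampling plates and guides. I'll report genes significant on either, correcting across both, then check that several weak guides agree in wells with countable cells.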